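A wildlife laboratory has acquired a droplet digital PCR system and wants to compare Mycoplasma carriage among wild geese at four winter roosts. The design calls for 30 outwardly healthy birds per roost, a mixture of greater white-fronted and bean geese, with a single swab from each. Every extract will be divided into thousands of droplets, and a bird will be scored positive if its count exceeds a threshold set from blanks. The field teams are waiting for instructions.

In geese, mycoplasmas are found mainly at the cloaca and in the reproductive tract, and a bird need not be farmed or sick to carry them there. The instructions follow from tracing that DNA into a droplet.

The copies in a reaction equal the copies collected, multiplied by the fraction recovered in extraction and the fraction of extract loaded. Partitioning only counts those copies. If the swab collected none, the product is zero however good the instrument is. The throat, familiar from chicken testing, yields nothing detectable in most goose carriers. All four roosts could thus look nearly clear even if most birds at some were colonised. Collection is the term to fix first.

1. Have every team swab the cloaca. They should ease a sterile synthetic swab 1–2 cm through the vent and rotate it on the wall, so that it gathers more than faeces.
2. Transport swabs cool in PCR-compatible preservative and store them at −20 °C or below by evening. The depth and storage conditions are conventional rather than optimised.
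3. Use a genus-specific 16S rRNA assay validated for droplets, including an internal amplification control to reveal faecal inhibition.
4. Examine positive extracts with specific PCRs for M. anserisalpingitidis, the likeliest find, and then M. anseris, M. anatis and M. cloacale.
5. Where none matches, amplify and sequence the 16S product, since geese also carry unnamed mycoplasmas.
6. Verify several M. anserisalpingitidis calls by sequencing part of rpoB.
7. Calculate positives over birds tested within each roost, host species and swab site.

Support for the site preference comes from few birds and essentially one region, so its size at these roosts is uncertain. Teams with permission to sample fresh hunted carcasses can swab both sites and tally the birds detected by each alone. The counts measure DNA and do not establish disease.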